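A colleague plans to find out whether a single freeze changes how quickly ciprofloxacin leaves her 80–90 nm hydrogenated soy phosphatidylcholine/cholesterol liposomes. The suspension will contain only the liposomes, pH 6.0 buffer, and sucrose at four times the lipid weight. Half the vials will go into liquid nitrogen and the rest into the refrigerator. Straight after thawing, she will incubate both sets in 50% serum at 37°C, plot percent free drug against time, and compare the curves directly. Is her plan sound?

Reading a raw release curve as a rate is the usual approach, and it misleads when much of the drug is free before incubation begins. That happens when polysorbate 20 or Brij 30 is added before freezing. With 0.1% polysorbate 20, for example, about a fifth of the drug is free on thawing, which lifts the curve and can pass for faster release. Such samples need the burst reported separately and later release expressed as a share of the drug still encapsulated.

Her vials contain no surfactant, however. Frozen in liquid nitrogen with this much sucrose, the liposomes will thaw with almost no free drug. Subtracting a starting value near zero and dividing by an encapsulated fraction near one would barely alter her numbers. She also has no reason to worry about the agglomerated lipid that bench experience links to polysorbate 80 and several other surfactants.

She can expect the thawed liposomes to release at roughly half the early rate of the refrigerated ones. She should proceed as planned and read the raw curves as rates.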